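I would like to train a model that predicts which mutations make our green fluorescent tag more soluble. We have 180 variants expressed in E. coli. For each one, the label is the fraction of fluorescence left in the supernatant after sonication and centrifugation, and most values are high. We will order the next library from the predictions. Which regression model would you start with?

Bright protein can be aggregated, and sonication can spread it through the supernatant, so your model could learn to favour easily dispersed aggregates. Check the labels first, especially as labs' informal reports of this bias conflict. Split several cultures, including soluble mEGFP. Sonicate one half, and rock the other in B-PER detergent (4 mL per gram, 15 minutes). Spin both above 20,000 × g for 10 minutes. Using equal volumes and background-subtracted fluorescence, calculate supernatant/(supernatant + pellet). If mEGFP extracts fully both ways but some variants need sonication, relabel everything using detergent alone, then start with ridge regression.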